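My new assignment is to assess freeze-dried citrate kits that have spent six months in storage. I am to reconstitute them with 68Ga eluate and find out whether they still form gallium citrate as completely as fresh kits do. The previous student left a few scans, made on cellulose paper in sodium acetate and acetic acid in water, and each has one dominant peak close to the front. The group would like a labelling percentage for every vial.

I need an assay that would show a kit getting worse, and this one might conceal much of the decline. Uncomplexed gallium can run at two positions on paper in aqueous acetate, roughly Rf 0.2 and 0.95, and the latter is also the citrate position. The overstatement equals the free percentage times the fraction that migrates. Since that fraction is unknown, I cannot repair the old numbers. The evidence is limited and differs between labs, so I should try eluate alone on our paper.

For the kits, I will use the acetate buffer with iTLC-SG. Before opening stored vials, I must see eluate confined to about Rf 0.1 and fresh product at about 0.9. I can then take the counts above Rf 0.5 as a percentage of the total, after correcting for background and decay.

Poor labelling might also involve colloid. Each vial therefore gets a second iTLC-SG strip in acid-citrate-dextrose solution A, where free gallium joins the product at the front. Its origin percentage gives colloid, which I will list separately without lowering the labelling figure again.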